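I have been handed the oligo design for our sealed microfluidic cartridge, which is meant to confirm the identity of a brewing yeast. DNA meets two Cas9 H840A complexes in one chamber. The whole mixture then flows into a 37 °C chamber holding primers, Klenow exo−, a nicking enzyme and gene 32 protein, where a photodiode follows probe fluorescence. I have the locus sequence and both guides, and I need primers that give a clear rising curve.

A steep curve arises when each primer copies the other's product. Cas9 travels into my second chamber still bound and apparently halts Klenow, so first copies end before the far protospacer. Only the other primer's 3′ overhang, inward of its flap-binding bases, can pair there, and gene 32 protein loosens that grip. A whole-primer Tm would hide this. I will extend each overhang until it alone has a nearest-neighbor Tm above 50 °C, probably 15–25 bases. That cutoff is empirical, so I will also try a few lengths on the cartridge.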